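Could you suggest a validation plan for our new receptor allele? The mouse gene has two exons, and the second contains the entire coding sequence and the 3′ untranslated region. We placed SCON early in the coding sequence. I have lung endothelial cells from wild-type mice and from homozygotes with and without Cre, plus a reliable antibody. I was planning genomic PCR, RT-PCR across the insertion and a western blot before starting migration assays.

Your three assays suit this allele. The case that needs more is a cassette in an internal exon, where its donor can reach the next native exon and cut out the coding sequence in between. Yours sits in the final exon, so the gene offers no later acceptor and no further junction to measure.

Start with genomic PCR to establish how completely the cells recombined. Next, amplify cDNA from exon 1 to a point beyond the insertion, including controls without reverse transcriptase. Correct splicing before Cre gives the wild-type size, whereas an unspliced cassette adds 189 bases. After Cre, expect the retained remnant to add 55 bases. Sequence the products to confirm the join and the stop codons.

Give the western blot the most weight, since stops in a last exon often leave the RNA stable. Artificial introns have not been harmless in every gene, so check that Cre-negative cells make as much receptor as wild type. If they do, and the receptor disappears after Cre, begin your migration assays.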